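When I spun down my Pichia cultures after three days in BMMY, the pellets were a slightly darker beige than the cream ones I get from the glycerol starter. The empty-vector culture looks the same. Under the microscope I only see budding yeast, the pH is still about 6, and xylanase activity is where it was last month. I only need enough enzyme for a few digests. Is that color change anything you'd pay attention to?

No, a slightly darker beige pellet is normal after three days in BMMY. Cells growing on methanol fill with peroxisomes containing alcohol oxidase and catalase, which carry flavin and heme, and older cells also pick up some color from the yeast extract and peptone. With the empty vector matching, and the microscopy, pH and activity all as expected, I'd go ahead and harvest:

1. Clarify the supernatant with a second spin, about 10 minutes at 5,000 to 10,000 g, and pass it through a 0.22 µm PES filter so nothing grows during storage.
2. Keep what you'll use in the next week or two at 4 °C, and freeze the rest in small aliquots.
3. Use it crude, dosing by the activity you just measured. If you'll read the digests by reducing sugars, include an enzyme-only blank, because the medium can add background. For HPLC or TLC, exchange it into your digest buffer first with a desalting column.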